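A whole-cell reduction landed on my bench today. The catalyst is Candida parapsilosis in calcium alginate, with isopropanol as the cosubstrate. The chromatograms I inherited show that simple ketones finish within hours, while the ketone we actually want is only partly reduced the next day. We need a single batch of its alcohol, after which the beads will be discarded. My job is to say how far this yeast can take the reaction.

A quick answer would report the calcium result as the yeast's limit, when the gelling ion itself affects catalysis. Fresh zinc beads can push sluggish ketones substantially further. My instinct says zinc is toxic, but its penalty shows up with repeated reuse, and I need one run. Perhaps it supports the yeast's zinc-containing reductase, or perhaps it changes permeability. The cause is untested.

So I'll try zinc first, with a matched calcium batch. I'll dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool it, and stir for an hour with 4 g lyophilized cells in 20 mL water. Half gets dripped into chilled 2% w/v zinc chloride and half into 2% calcium chloride, forming 1.5–2 mm beads. After 12 hours, both get three washes in 50 mM Tris, pH 7.5.

I'll shake 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol at 30 °C. Since the evidence rests on one strain, I'll check conversion at 2, 4, 8 and 24 hours and confirm enantiomeric excess before scaling.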